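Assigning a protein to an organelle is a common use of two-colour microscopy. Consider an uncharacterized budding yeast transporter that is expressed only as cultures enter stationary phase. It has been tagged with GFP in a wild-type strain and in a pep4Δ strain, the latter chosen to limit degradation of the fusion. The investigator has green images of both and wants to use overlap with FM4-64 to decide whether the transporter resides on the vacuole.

The customary counterstain uses a 30-minute chase and treats everything red as vacuolar, but that timing belongs to log-phase cells. In early stationary phase, the dye takes much longer to move from the plasma membrane through endosomes. An endosomal protein can then overlap with it, while a true vacuolar protein appears not to.

Allow about 3 hours for wild type. Deleting PEP4 to protect the fusion slows delivery further, as does deleting ATG15, and such cells often still have dye in transit at 3 hours. Each host therefore needs its own time course.

Give a 5-minute pulse of 2 µM dye, wash, and chase at 30 °C, all in the culture's own cell-free spent medium. At 3, 4 and 5 hours, count cells with clear rims and cells with surface or punctate signal. Use the shortest chase whose rims reliably coincide with vacuoles in transmitted light, and stagger pulses so that both hosts are imaged equally old.

The delays are known only qualitatively, and longer chases may fail. In that case, judge localization against transmitted light or a validated independent marker.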